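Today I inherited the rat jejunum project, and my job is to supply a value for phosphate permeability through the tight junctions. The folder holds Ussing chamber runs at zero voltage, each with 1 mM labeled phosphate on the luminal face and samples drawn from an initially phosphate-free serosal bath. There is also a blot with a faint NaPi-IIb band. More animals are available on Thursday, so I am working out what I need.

These counts reach the serosal bath by diffusing between cells or by being carried through them, and my detector adds the two together. A faint band cannot tell me which is larger. Nor can being far above the carrier's Km, since its capped rate could still outrun diffusion at 1 mM.

What distinguishes the routes is direction. With no voltage, diffusion should be the same either way. On Thursday I will therefore mount neighboring pieces, giving one 1 mM labeled phosphate luminally and the other the same serosally, each facing a phosphate-free receiver.

I will put a confidence interval on the ratio of absorptive to reverse flux. If it sits tightly around one, the old runs are usable as passive measurements. If absorption wins, the difference estimates active transport, and reverse flux divided by 1 mM is my permeability. Secretion or crushed edges could still make that high.

The directional evidence I know is limited and comes from mice, so I cannot borrow a correction factor. For now I will label the old values apparent total permeability.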